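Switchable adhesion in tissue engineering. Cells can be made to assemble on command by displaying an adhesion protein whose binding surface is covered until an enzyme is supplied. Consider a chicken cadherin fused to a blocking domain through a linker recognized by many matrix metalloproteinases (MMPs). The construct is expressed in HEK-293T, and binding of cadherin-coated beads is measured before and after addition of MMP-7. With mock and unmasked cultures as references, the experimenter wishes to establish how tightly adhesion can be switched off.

For a fully masked baseline, express and assay the construct in cells with MMP-2, -11, -15, -16 and -17 all knocked out. Ordinary HEK-293T expresses these five enzymes and can turn the switch almost fully on unaided. The broad-spectrum inhibitor marimastat reduces this premature cutting but should not be expected to abolish it. Because the evidence is limited and laboratories report differing outcomes, verify the effect using a length-matched linker for 3C protease, which the cells lack. After normalization to expression, undigested binding in the knockout should fall to that control's level.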